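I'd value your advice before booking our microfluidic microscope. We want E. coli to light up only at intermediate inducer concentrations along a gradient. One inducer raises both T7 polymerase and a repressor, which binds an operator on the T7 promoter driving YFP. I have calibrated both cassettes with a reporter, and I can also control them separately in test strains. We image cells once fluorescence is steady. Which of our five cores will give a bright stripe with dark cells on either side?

Watch the high-inducer side. A standard model can predict darkness there, but repressed T7 promoters retain a leak proportional to polymerase level. Since your inducer raises polymerase too, fluorescence can climb again beyond the stripe.

1. Image every construct without polymerase to establish background β.

2. Titrate polymerase T on one core without repressor. Fit maximum α, activation constant K_A and a free exponent m. Get the other cores' K_A values at subsaturating polymerase.

3. Hold drive x = T/K_A fairly high and titrate repressor R to a plateau, confirming that R is still rising there. The transition gives K_R and n, and δ = (floor − β)/x.

4. Insert the calibrated T and R for each channel position into G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Share the repression parameters among cores with the same operator arrangement.

5. Choose a core whose stripe is visible while β + δx stays acceptably dark at maximum induction. Extra repressor will not lower that floor, but a weaker core or less polymerase will.

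Transfer across polymerase levels has less support than transfer across cores, so check the floor at a second level first.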